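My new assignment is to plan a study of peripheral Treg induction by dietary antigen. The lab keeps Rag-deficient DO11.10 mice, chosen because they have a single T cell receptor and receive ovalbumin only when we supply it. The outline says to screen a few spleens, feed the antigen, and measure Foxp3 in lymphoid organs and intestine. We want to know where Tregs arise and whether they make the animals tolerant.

A spleen screen cannot give me the starting point for the gut. These mice can have essentially no thymic Tregs and very few in spleen or lymph nodes, yet a higher intestinal Foxp3+ percentage than wild type, all without ovalbumin. Wild-type lamina propria runs at roughly 10–30%, so assuming under 1% could put me out more than tenfold. The receptor probably cross-reacts with food or microbial antigen where TGF-β and retinoic acid favor conversion.

1. My priority is to measure untreated mice in every tissue I will report, including small and large intestinal lamina propria and small intestinal epithelium. Support for this background is narrow and other labs' results are mixed, so I need our own baseline.

2. I will raise cohorts on chow and on purified casein diet, starting before weaning. Each antigen-fed group gets a control on the identical base diet. I expect purified food to reduce any background without eliminating it.

3. I will record absolute counts with percentages, because a large share of a sparse population may be few cells.

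4. I will examine the thymus directly. Background cells can resemble thymic Tregs by Helios, Neuropilin-1 and Treg-specific demethylation. CD101 marks most of them, but also about a quarter of wild-type Tregs, so it is only supporting evidence.

5. Before dismissing Foxp3+ cells in untreated gut as an artifact, I will check whether they carry the transgenic receptor, are absent from the thymus and decline on purified diet.

6. To separate conversion from expansion, I will deplete existing Tregs using a Foxp3-driven diphtheria toxin receptor and verify depletion in the gut before feeding. If that cross is unavailable, I will transfer sorted naive Foxp3-negative cells into congenically marked hosts.

7. I will test tolerance with an ovalbumin skin challenge in fed and unfed mice, since having gut Tregs does not by itself mean an animal is protected.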